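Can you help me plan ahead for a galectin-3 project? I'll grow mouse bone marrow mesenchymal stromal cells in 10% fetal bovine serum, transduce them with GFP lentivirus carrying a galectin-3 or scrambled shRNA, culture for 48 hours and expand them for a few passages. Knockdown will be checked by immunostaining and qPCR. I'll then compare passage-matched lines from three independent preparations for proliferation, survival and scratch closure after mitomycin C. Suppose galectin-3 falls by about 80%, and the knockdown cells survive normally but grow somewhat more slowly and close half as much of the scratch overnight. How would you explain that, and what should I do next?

From the cells' point of view, the first challenge is viral entry and integration, followed by several rounds of trypsin and regrowth. Could they stop being stromal cells along the way? Mouse marrow cultures do drift, but your scrambled cells go through the same infection, GFP expression and passaging, and the acute response to virus will have faded by the assay. Drift would have to favour the knockdown arm in three independent preparations, strongly enough to halve closure. That is unlikely, and a quick marker and differentiation comparison would be enough to document it.

Next, the cells receive mitomycin C, are washed and wounded, and spend the night crawling into the gap. They carry DNA damage, but arrested stromal cells generally remain attached and motile over that period, and both lines get the same exposure. With division blocked and survival normal, somewhat slower growth cannot explain a twofold difference, provided that you scratch equally confluent monolayers. Any galectin-3 supplied by the serum would tend to shrink the difference.

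The one thing the knockdown cells experience that controls do not is that particular hairpin, which could repress other transcripts in every preparation. That is worth excluding, although the phenotype fits galectin-3's known roles in integrin organisation and adhesion turnover well.

I would read the result as galectin-3 supporting migration in these cells and contributing modestly to proliferation, with the remaining 20% being sufficient for survival under these conditions. Next, confirm it with a second, non-overlapping shRNA or an shRNA-resistant galectin-3 rescue. Then track single cells by time-lapse to separate speed from directionality, and examine spreading and focal adhesions. Adding recombinant galectin-3, with and without lactose, would test whether extracellular carbohydrate binding restores movement, while rescue only by re-expression would point towards an intracellular role.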